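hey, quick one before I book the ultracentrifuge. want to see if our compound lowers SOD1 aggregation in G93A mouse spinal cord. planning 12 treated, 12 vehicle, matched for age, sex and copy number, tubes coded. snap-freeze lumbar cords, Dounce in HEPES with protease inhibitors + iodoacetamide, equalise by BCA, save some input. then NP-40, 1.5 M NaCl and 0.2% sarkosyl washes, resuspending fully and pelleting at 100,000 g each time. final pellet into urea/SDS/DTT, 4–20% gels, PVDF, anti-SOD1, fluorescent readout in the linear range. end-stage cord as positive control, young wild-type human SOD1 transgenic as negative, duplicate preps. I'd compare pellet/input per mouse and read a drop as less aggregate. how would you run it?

Most SOD1 in these cords will be soluble, so my first concern is that a little trapped supernatant could swamp the aggregate signal. Full resuspension through detergent and high-salt washes should remove it, and the young wild-type human SOD1 transgenic tests for carryover at a high expression level. The end-stage cord checks the opposite danger, that the washes dissolve or lose the aggregates.

Could insoluble material form during preparation? Mutant SOD1 can scramble its disulfides after lysis, but snap-freezing and iodoacetamide limit that. Urea, SDS and DTT should then bring the pellet largely to monomer, so pellet and input are detected in comparable denatured forms. That also makes it unlikely that bound compound or an altered fold would hide the epitope only in treated samples.

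Next I think about the denominator. Treatment might lower SOD1 expression or preserve tissue, changing what an equal amount of protein contains. Copy-number matching removes a major source of expression differences, and the saved input shows total SOD1 directly, so a ratio driven by its denominator would be visible. Pellet and input will need different loadings, but with consistent fractions and both signals in the linear range, that scales every mouse equally. Age matching also avoids comparing animals collected at their own end stages, when aggregate loads might have converged.

The remaining limit is that the assay defines aggregate as material that resists these detergents and sediments at 100,000 g. A shift toward soluble oligomers or more fragile assemblies would also lower the signal. That bounds the interpretation, but it would still be a real reduction in the fraction being measured.

I would book the ultracentrifuge and run it as planned. I am fairly confident that the risk of an artifactual drop is low, and I would read a lower pellet/input ratio as less detergent-insoluble SOD1 aggregate.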